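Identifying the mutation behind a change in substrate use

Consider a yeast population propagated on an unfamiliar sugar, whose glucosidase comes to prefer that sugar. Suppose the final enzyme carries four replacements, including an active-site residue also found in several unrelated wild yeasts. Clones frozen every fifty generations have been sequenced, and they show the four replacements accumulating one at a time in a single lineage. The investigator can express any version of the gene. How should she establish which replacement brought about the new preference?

Use ordinary site-directed mutagenesis, testing each replacement in the background in which the frozen clones show that it arose.

More caution is needed when ancestors are inferred from living descendants. In the salicylic acid methyltransferases of flowering plants, a substitution to a recurrent residue reproduces an ancestral shift, yet drops off that branch when more homologs are included. The likely explanation is that sparse sampling merges independent later gains into one early change. In such work a successful mutant is called only sufficient until its placement has been checked. Here, however, the ancestors themselves have been sequenced. The order of mutations is on record, and the residue's presence in wild yeasts cannot alter it.

Proceed as follows.

1. List the five successive versions of the enzyme, from the founder to the final clone.
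2. Express and purify them under the same conditions, making independent preparations of each.
3. Measure initial rates over a range of concentrations of the old and new sugars. Express preference as kcat/Km for the new sugar divided by kcat/Km for the old one.
4. Locate the step at which this ratio changes by more than the variation among preparations.
5. Introduce that step's replacement into its immediate predecessor, and revert it in the successor. Because these versions differ at only one site, this confirms the assignment with fresh constructs.
6. Put the same replacement into the founder if you also want to know whether its effect depended on the earlier mutations.

The archive supplies the timing, and the assays supply the effect. If one step accounts for the change, report that replacement as the cause of the shift in this lineage. If the preference builds over several steps, report each contribution in its recorded order. No wider search for homologs is needed.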